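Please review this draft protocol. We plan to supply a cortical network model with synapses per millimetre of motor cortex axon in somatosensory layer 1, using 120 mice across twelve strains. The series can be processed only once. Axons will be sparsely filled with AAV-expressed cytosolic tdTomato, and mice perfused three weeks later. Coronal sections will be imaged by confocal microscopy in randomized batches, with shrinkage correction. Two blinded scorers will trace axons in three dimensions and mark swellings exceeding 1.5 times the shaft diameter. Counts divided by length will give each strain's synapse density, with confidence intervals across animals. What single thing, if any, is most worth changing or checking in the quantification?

Your model needs synapses per millimetre, so the count has to keep that meaning from the tissue to the final ratio. Cytosolic tdTomato reports axonal volume. Faint, thin stretches could be missed, though three weeks of expression should fill most axons well. Fixation and sectioning distort length, but shrinkage correction and three-dimensional tracing largely address that. Randomized batches and blinding keep imaging drift and expectation from masquerading as strain differences.

The larger change happens when a swelling is recorded as one synapse. A synapse on a barely thickened shaft drops out of the count, a bulge containing only a mitochondrion enters it, and a bouton contacting two spines is counted once, although some labs find a close match between swellings and synapses and others do not. Many shafts are also thinner than the confocal resolution limit, so the 1.5-fold threshold depends partly on optics and brightness. These errors have opposite signs, but nothing requires them to cancel.

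Both scorers could agree perfectly while sharing those errors, and averaging over 120 mice would narrow the intervals around a biased value. Even the strain ranking is vulnerable, since a strain with smaller boutons would appear to have fewer synapses. Pre- and postsynaptic immunostaining would help, although chance overlap in dense layer 1 neuropil makes confocal assignment uncertain. Electron microscopy can identify the contacts, but requires suitable preservation, which you cannot count on arranging after your only processing run.

The main risk is therefore supplying swelling density to the model as synapse density, and I would calibrate that conversion before committing the series. In a few separate pilot mice from contrasting strains, score axons exactly as planned, then reconstruct the same segments by correlative serial electron microscopy, counting every synapse, including those between swellings. If the ratio of synapses to swellings is stable, apply it and carry its uncertainty into the model. If it varies, the main series will need tissue preserved for calibration in each strain.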